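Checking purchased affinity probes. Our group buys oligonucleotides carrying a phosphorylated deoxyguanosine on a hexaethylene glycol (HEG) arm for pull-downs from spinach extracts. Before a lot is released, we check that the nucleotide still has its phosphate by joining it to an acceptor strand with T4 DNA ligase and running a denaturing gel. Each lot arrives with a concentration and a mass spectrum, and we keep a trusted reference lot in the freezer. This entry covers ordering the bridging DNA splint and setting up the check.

1. Work out the arm's reach, because the splint bases facing it must fit within that distance or loop out. Multiply the extended phosphate-to-phosphate length by 0.79. For HEG, 24.5 Å becomes about 19 Å.

2. Order a splint with two unpaired bases facing the HEG. The span of n stacked bases, in ångströms, is √[(3.3m)² + (20 sin(17.3° × m))²], where m = n + 1. Two cover 18.6 Å, whereas six cover about 29 Å. Do not omit the spacer, since that also ligates poorly.

3. Make those bases thymidines. Adenines look attractive because they stack neatly, but an overlong stack seems to keep the ends apart, while thymidines can bulge aside. At six bases, expect adenines to give tens of times less product, enough to condemn a good lot. Steps 2 and 3 deserve the most care.

4. Combine 3.3 µM probe, 4 µM ligase and 1.25 equivalents each of splint and acceptor at 20°C. The excess enzyme means that each ligase need act only once.

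5. Limit ATP to 33 µM. Higher levels leave adenylated probe unsealed, probably because ligase dissociates and recharges.

6. Sample the reference lot over six hours and measure substrate, product and adenylate, found about one nucleotide above substrate. Accumulating adenylate calls for less ATP, a pairing check or more time. Mostly untouched substrate points to the spacer.

7. Run a mismatched splint alongside to confirm that capture depends on pairing. It should usually give about a hundredth as much product.

8. Judge new lots against a reference bearing the same base, because tethered dA and dT can ligate much more slowly than dG.

These rules come from one ligase, one tether and one short junction, and the looping is inferred. If the arm changes, recalculate and test neighboring spacer lengths.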